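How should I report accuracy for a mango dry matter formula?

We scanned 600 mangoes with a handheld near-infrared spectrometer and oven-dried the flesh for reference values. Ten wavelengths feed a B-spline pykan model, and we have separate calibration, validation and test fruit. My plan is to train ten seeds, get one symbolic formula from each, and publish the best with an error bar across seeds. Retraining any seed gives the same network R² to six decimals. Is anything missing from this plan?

Best answer: That error bar would attribute all the scatter to seeds, when much of it could appear without changing the seed at all. Symbolic conversion chooses and fits a function edge by edge, and seems sensitive to numerical noise too small to show in your network score. Your winner might be a lucky conversion that you never see again. Restricting the job to one thread is no cure.

1. Just before converting, run every calibration mango through the pruned model, since pykan's cache might hold only the last mini-batch. Then tune the constants together for around 200 steps with no sparsity penalty. This may improve the formulas, but some can still fail.

2. Keep your ten seeds, and add the most important missing piece: about six identical reruns each for three or more of them. Include the bottom seed and the publication seed. Use both a continuing session and fresh launches, check that the network is unchanged, and write every formula to disk straight away.

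3. Using validation fruit, log the network's accuracy, the printed formula's accuracy, its term count and its fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))². The predictions e come from the formula and n from the network, so this tells you whether conversion did the damage.

4. Drop anything below about 0.5 fidelity, but keep it in your failure tally. The threshold is only a rough guide, and even high fidelity can accompany a noticeable loss of R².

5. Commit to a formula, then open the test set. Give its coefficients, seed and test score. Present median, range and failures for same-seed reruns apart from those for different seeds. General failure rates are poorly known, so your tally matters.

Since single wavelengths tend to convert worse than latent scores, I would also fit Chebyshev, power or Gaussian radial edges, picking among them by cross-validation. Set the seed before weight initialisation, map training ranges to [−1, 1], and clip and flag excursions. That model is already a formula, although it may be a longer one.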